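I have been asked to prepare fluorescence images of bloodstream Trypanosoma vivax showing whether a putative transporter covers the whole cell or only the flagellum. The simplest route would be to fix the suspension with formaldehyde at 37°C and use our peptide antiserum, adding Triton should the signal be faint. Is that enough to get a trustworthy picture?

I can't count on Triton as a rescue. In bloodstream T. brucei, some proteins under the coat give no signal after direct warm fixation, even with detergent, although VSG and tubulin look fine. T. vivax may differ, so I'll compare warm and cold portions of one suspension, each with and without Triton, at matched exposures. For the cold portion, I'll add five volumes of ice-cold buffer, pellet at 4°C, resuspend cold and give it 10 minutes in 3% paraformaldehyde at 0°C. That will be my default preparation for mapping the transporter.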